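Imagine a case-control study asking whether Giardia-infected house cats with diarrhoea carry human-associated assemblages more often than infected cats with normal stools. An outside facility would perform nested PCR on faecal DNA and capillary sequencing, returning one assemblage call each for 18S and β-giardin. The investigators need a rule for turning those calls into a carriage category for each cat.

A sequence describes what one reaction amplified, which can be less than the sample contained. Each assay probably enriches some assemblages over others. Two calls of F thus establish that F is present without excluding B, and such feline samples can indeed yield B at glutamate dehydrogenase.

It follows that agreement is no reason to stop, and that even three calls cannot prove absence. Request that third locus for every case and control, then classify cats as "A or B detected" or "neither detected", keeping those with no sequence as untyped.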